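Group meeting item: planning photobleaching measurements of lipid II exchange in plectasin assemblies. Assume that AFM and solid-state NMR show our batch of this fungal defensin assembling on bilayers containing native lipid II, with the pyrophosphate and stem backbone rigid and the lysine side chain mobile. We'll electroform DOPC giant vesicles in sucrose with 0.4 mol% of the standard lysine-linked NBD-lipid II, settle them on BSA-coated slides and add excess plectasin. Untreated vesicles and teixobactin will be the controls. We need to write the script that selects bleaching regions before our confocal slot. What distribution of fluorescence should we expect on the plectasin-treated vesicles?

The tempting expectation is bright patches, since a peptide that assembles on lipid II should gather the label with it. But your AFM and NMR describe native lipid II, and the microscope will see only the NBD version, so I need to ask whether that substitution is harmless.

The rigid pyrophosphate fits the main binding site, which the label leaves intact, so binding probably survives. The mobile lysine looks reassuring too, but it shows only that the native side chain has no fixed position. Attaching NBD removes its positive charge and adds an aromatic group that tends to sit at the membrane interface. That could tug the stem out of position, and the rigid backbone suggests the stem is packed into the complex. Plectasin also has an acidic patch, and a lysine can contribute electrostatically while staying mobile. The labelled lipid could therefore bind plectasin yet assemble poorly. Teixobactin wouldn't reveal this, because it grips the pyrophosphate and first sugar and largely ignores the stem.

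Fluid DOPC should not form domains itself, sucrose is unlikely to interfere, and excess peptide should cover losses to BSA. That excess also gives little reason to expect a shortage of complexes, although any assemblies smaller than the optical resolution would still look smooth.

On balance, I expect an essentially uniform fluorescent rim on plectasin-treated vesicles, much like untreated ones, with distinct clusters on the teixobactin controls. I'm only moderately confident, since interference by the tag is an inference. Write the script to bleach fixed-size membrane regions without requiring spot detection. Before interpreting recovery as exchange within assemblies, repeat the AFM with NBD-lipid II in your imaging buffer, because you might otherwise be measuring ordinary diffusion of unassembled complexes.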